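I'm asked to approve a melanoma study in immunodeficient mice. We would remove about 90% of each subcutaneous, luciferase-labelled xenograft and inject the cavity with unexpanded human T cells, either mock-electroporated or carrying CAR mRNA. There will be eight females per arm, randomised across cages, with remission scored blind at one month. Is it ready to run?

Our only baseline is a substantial treatment in its own right. If a control moves the outcome in the same direction as the intervention, the gap between them understates the effect. I remember that control clones from gene editing can, for unknown reasons, lose much of the target protein, possibly hiding what a knockout does.

Here, mock cells could cure so many mice that we would abandon a working CAR. After near-total resection of subcutaneous glioblastoma, local unexpanded T cells without a CAR can clear roughly 80–100% of tumours, leaving one-month remission almost no room to improve. The evidence is thin, and for melanoma it is only a suspicion.

So I won't sign yet. I'll ask for a pilot with each donor, adding saline and irrelevant-CAR arms, to see whether and when control tumours regress. Provisionally, our primary endpoint will be the change in log bioluminescence over days 2–8 against same-donor mock cells, imaged after surgery and every two days. If mock cures are common, I'll also try expanding the cells for about five days.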